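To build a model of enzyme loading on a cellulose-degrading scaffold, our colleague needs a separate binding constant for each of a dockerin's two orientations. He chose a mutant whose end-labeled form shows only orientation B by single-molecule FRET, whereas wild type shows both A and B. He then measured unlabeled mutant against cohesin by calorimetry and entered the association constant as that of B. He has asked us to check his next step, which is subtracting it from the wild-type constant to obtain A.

The subtraction should wait, because it assumes that the protein in the calorimeter bound only as B. The evidence for that came from a different molecule, one carrying a dye. Even an end label can destabilize A enough for a weak mutation to erase its peak, while wild type keeps both. Without dye, A could be nearly absent or could still be the majority, so the model might rank the orientations backward.

He should first measure labeled and unlabeled mutant in one independent assay, ideally beside both forms of wild type. Single-molecule pulling is suitable if A and B differ mechanically. With f as the fraction in A, the odds are f/(1−f), and the labeled-to-unlabeled odds ratio gives the dye bias.

Calorimetry gives the total association constant, K = K_A + K_B. For each unlabeled protein, he can then calculate K_A = fK and K_B = (1−f)K from its own f and K. This requires equilibrium fractions. Pulling after brief contact may reflect association rates, so he should check longer contact times before entering the values.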